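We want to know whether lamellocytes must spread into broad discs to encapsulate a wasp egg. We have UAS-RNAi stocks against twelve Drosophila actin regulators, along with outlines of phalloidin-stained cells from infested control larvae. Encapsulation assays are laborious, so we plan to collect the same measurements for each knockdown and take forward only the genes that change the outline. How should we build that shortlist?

Each outline records what a cell could build with the protein it still held when you bled the larva. Gal4 drives a hairpin, the hairpin triggers destruction of the message, and existing protein then has to decay. Lamellocytes form within about two days, so a weak or late hairpin can leave enough protein for normal spreading. An important gene would then drop off your shortlist.

It follows that the driver should start early and stay strong. The markers atilla-Gal4 and msnF9-Gal4 start only during differentiation, and HmlΔ-Gal4 is off in lamellocytes. Use Tep4-Gal4 (Bloomington 76750). Although known as a progenitor driver, it is also active in lamellocytes, more strongly than atilla-Gal4.

The positive control must likewise remove something this cell needs for its shape. Knockdown of frl, Rac2 or Cdc42 makes lamellocytes stellate, whereas WAVE or Arp2/3 knockdown leaves them looking normal.

1. Cross Tep4-Gal4, ideally with UAS-Lifeact-GFP, to at least two hairpins per gene at 25°C. Include luciferase RNAi as the negative control and frl RNAi as the positive control.
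2. Bleed infested third instars, excluding prepupae, whose lamellocytes are larger and more elongated.
3. Spread cells for one hour on glass coated with 0.5 mg/ml concanavalin A. Fix them and stain with phalloidin and anti-Atilla.
4. Measure area and circularity, 4π × area / perimeter². Count dorsal ruffles separately.
5. Stain for the target where possible. It should fade in lamellocytes and persist in neighboring plasmatocytes, while Atilla and GFP stay unchanged.
6. Shortlist genes whose hairpins agree. If lamellocyte numbers fall, retest with a later driver.

Depletion is established for Frl and WAVE, but the benefit of starting early has not been isolated, so treat unverified negatives as unresolved. Only the encapsulation assay can then show whether a shortlisted gene matters for immunity.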